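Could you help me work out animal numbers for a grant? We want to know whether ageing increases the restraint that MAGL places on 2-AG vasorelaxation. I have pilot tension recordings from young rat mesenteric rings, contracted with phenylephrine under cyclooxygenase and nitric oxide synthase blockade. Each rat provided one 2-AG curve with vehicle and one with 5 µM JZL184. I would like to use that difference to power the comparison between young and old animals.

The usual approach is to put the pilot difference into a power calculation, but yours may include relaxation caused by JZL184 itself. This can occur above 300 nM, and you used about 17 times that. An inflated effect would leave you with too few rats.

1. Inspect the traces for weaker contractions, drift or extra phenylephrine. Renormalising cannot reliably rescue these curves.
2. At both ages, record contracted rings with inhibitor or vehicle, without 2-AG, for a full curve's duration. Evidence for the threshold is thin, and age might alter it. Start at 300 nM and reduce until both groups hold tone as well as their controls.
3. Repeat the pilot at that concentration, allowing 40 minutes for covalent inhibition to accumulate. Corroborate it with 30 nM MAFP, checked likewise.
4. For each rat, calculate the inhibitor-minus-vehicle difference in area under the 2-AG curve, or in pEC50 if responses plateau.
5. Base animal numbers on the standard deviation of those new differences and the smallest age effect worth detecting.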